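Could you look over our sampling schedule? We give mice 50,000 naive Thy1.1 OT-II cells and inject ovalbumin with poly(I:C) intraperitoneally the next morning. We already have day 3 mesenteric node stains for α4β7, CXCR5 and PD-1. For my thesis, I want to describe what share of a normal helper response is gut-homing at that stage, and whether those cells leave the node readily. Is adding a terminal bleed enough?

Add a low-dose comparison before anything else. Even 50,000 OT-II cells inflate the nodal α4β7+ share on day 3 relative to 5,000, although competition for priming would suggest a decrease. Your stains therefore probably overstate what rare precursors do.

1. Set up recipients of 5,000, 50,000 and 200,000 cells with the same immunization. Harvest on days 3 and 5, since the effect has gone by the later day.
2. Phenotype the mesenteric nodes. Early blood is too sparse after the smallest transfer.
3. Subtract the 5,000-cell percentage from each larger dose's percentage, separately by marker and day. Use confidence intervals to judge whether the α4β7 gap closes.
4. Weigh the terminal blood. For each subset with enough events, divide donor cells per gram of blood by donor cells in the nodes. This relative egress is a proxy that also reflects survival and tissue entry.
5. Continue with the lowest workable input.

Do not expect fewer cells to increase egress or CXCR5+ frequency detectably. This guidance rests on OT-II with your immunization, so titrate afresh if you change either.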